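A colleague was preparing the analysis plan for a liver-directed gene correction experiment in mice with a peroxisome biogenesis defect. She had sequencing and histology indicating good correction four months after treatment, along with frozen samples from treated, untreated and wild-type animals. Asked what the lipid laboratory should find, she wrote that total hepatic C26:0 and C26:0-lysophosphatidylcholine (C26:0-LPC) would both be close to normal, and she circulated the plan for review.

Her total C26:0 prediction is reasonable, but she should predict roughly no reduction in C26:0-LPC, even in liver. Total fatty acid analysis hydrolyzes lipids and sums their chains, so recovery can conceal an unchanged minor species. LPC has its own synthesis, remodeling and clearance, and possibly a supply from uncorrected tissues. Which of these keeps it high is unknown. Because this expectation rests on one mouse model, she should check each marker separately using (untreated − treated) / (untreated − wild type). If total C26:0 and histology recover, persistent LPC does not show failed correction.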